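When does a positive test mean that a job is finished? Biochemists often count DNA as loaded into the ring-shaped protein cohesin if it stays attached through cold salt washes. Yet a halfway complex also holds DNA through those washes, inflating the count. A long, warm incubation in salt strips this intermediate away and leaves the finished product.

Microbiologists meet something similar when they call Pseudomonas colonies cooperators because they clear milk agar. Clearing mainly reveals one secreted enzyme, whereas living on milk protein takes a second, which some colonies leave their neighbours to supply. Both tests can be passed by doing only part of the work.

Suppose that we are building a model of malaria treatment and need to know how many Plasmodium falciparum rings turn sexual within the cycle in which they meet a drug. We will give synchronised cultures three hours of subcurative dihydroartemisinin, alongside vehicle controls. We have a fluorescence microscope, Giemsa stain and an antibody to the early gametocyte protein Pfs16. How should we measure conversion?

The quickest option, the antibody, also reports just part of a process, and will credit any cell that gets that far. Making Pfs16 corresponds to holding DNA or clearing milk, while building a gametocyte corresponds to full loading or full cooperation. Any gap would put too much drug-induced conversion into our model.

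Such a gap can occur. After this pulse, the Pfs16-positive fraction can climb without a detectable increase in developing gametocytes. The evidence is limited and the cause uncertain, though the drug may activate a few sexual genes without the rest.

No wash will remove these doubtful cells, so we must let development sort them out. Treat on day 0, and add N-acetylglucosamine after washout to stop asexual multiplication. Measure each arm's parasitaemia on day 1, before schizonts rupture. On day 4, count unmistakable D-shaped or elongated gametocytes per red cell on Giemsa smears, and divide by the day-1 value. Give the model that figure, and treat any rise seen only with Pfs16 as unconfirmed.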